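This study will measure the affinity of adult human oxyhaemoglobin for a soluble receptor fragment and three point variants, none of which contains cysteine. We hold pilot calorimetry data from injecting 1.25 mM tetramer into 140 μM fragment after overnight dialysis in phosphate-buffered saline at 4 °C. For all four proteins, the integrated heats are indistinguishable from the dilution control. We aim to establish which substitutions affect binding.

We will classify the pilot runs as inconclusive, because cold overnight dialysis of millimolar oxyhaemoglobin without reductant can eliminate binding, probably through oxidative damage. Affinities will come from new proteins dialysed with fresh 1 mM β-mercaptoethanol, after subtraction of a haemoglobin-into-dialysate blank. We will cross-check by promptly injecting 600–800 μM fragment into 20–40 μM newly gel-filtered haemoglobin. As support for this precaution is only qualitative, a known binder will be tested against pilot and protected stocks. No flat trace will be attributed to a substitution before these checks are complete.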